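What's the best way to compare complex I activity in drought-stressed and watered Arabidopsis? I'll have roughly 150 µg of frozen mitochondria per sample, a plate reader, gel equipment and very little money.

I'd use blue native PAGE with an in-gel activity stain. It's cheap, works on frozen material and separates complex I from the alternative NADH dehydrogenases that confound plant assays.

- Solubilize 50 µg of mitochondria in 1% dodecyl maltoside for 15 minutes on ice. Spin at 20,000 g for 20 minutes, add Coomassie G-250 and split between two lanes of a 4 to 16% gel.
- Run it cold, switching to dye-free cathode buffer a third of the way through.
- Stain one lane in 0.1 M Tris pH 7.4, 0.14 mM NADH and 1 mg/mL nitroblue tetrazolium. Scan after 10 to 30 minutes, before the band near 1 MDa saturates.
- Stain the other with Coomassie and normalize to complex V, checking that drought hasn't changed that too.

Use four independent preparations per treatment, with both treatments on each gel. A pooled dilution series will confirm linearity.

The stain reports only the flavin site, so it largely tracks abundance and can miss small changes. If you need full catalytic activity, use the remainder for plate assays at 340 nm, with 5 to 10 µg protein, 100 µM NADH, 60 µM decylubiquinone and 1 mM KCN. Subtract the rate with 10 µM rotenone. Deamino-NADH lowers the background if you can borrow some. Aliquot at the first thaw so every sample has the same freezing history.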